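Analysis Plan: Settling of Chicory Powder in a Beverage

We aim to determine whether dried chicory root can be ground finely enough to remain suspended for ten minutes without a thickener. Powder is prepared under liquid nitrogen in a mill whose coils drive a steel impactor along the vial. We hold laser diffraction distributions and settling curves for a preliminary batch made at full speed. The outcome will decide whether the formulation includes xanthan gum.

The thickener decision will wait until the impactor rate has been selected. Size can fall and then rise as rate increases, so full speed may roughly double the diameter. Small particles of twice the diameter settle about four times as fast, which could lead us to add gum unnecessarily. Longer milling cannot be relied on to correct this.

1. We will grind identical masses at 8, 10, 12 and 15 per second. Every run will have 5 minutes of precooling and four 3-minute cycles separated by 1 minute of cooling.
2. We will rank rates by lowest D[3,2] = 1/Σ(vᵢ/dᵢ), where vᵢ is the volume fraction at diameter dᵢ. D90, the 90th-percentile diameter, will track the fast-settling coarse material.
3. At the selected rate, we will compare cycles lasting 1 to 5 minutes and adopt the shortest on the size plateau.
4. Because this behavior is not established for chicory, independent loads will verify that rate and those beside it.

Settling will then be measured on powder from the final program.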